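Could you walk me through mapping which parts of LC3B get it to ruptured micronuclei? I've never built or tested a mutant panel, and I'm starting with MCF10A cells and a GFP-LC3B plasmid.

Start with wild type, G120A (no lipidation), F52A/L53A (impaired receptor docking), the combined mutant and GFP alone. Make them by site-directed mutagenesis, keep GFP N-terminal, and sequence each.

Use lentivirus, since MCF10A transfects poorly, sort for low, matched expression, and confirm intact protein by blot. Induce micronuclei with 0.5 µM reversine for 24 to 48 hours and identify ruptures by mCherry-NLS loss. Score GFP enrichment at about 50 ruptured micronuclei per construct in three experiments.

Loss with F52A/L53A suggests a binding partner. Loss with G120A may mean lipidation is needed, or possibly that endogenous lipidated LC3 outcompetes it, so repeat in ATG5 or ATG7 knockouts, which cannot lipidate LC3. If wild type and G120A both arrive there, lipidation is dispensable. If the combined mutant still arrives, try R10A/R11A and an N-terminal helix deletion next.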